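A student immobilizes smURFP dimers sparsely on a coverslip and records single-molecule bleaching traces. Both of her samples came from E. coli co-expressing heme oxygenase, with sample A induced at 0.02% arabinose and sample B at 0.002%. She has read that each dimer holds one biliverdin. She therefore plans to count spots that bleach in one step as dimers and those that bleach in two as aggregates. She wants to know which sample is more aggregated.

Question 1. Why could her rule mislead her?

Answer. Both sites of a dimer can hold biliverdin, and how many do depends on induction, probably because rapid synthesis exhausts the pigment. Roughly a fifth of A's chains may be loaded, leaving many dimers invisible. Most of B's should be loaded, so ordinary dimers could bleach twice and be scored as aggregates.

Question 2. What should she measure first?

Answer. Those estimates are thinly supported, so she needs denaturing intact-protein LC-MS of each sample. She should sum over the elution of empty and loaded chains, which differ by about 583 Da, and deconvolute. Assuming similar ionization, f = loaded/(empty + loaded). Dimers average 2f chromophores, so f above 0.5 means some carry two.

Question 3. How can she obtain nearly uniform dimers?

Answer. She should start from B, shaking 40 µM protein with 400 µM biliverdin in PBS containing 10% fetal bovine serum for 24 hours at 37 °C. After nickel repurification, MS should confirm that the empty peak has almost vanished.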